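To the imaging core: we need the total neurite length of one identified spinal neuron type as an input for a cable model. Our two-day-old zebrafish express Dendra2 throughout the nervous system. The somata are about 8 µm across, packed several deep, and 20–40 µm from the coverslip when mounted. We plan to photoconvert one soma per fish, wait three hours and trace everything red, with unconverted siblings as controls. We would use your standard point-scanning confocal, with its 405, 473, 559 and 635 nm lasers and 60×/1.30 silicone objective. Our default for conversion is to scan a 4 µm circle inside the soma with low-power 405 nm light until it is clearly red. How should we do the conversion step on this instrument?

The measurement requires that every traced red process belong to one neuron. A 4 µm circle fits within an 8 µm soma laterally, and a depth of 20–40 µm is easily reached with this objective. The remaining question is axial confinement.

Conversion at 405 nm is a one-photon process, and the pinhole restricts only detection. Roughly the same number of photons crosses every plane above and below the target, all of which contain Dendra2. The high aperture spreads that light quickly, but an adjoining soma could still receive of the order of a tenth of the target's dose. Lower power for longer leaves that ratio unchanged. Since tracing thin neurites demands strong conversion and sensitive imaging, neighbouring processes could become visible and inflate the length. Unconverted siblings cannot reveal this, because they never receive the beam.

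Better confinement requires a nonlinear response. Dendra2 also undergoes primed conversion, in which blue light creates a short-lived intermediate that red or near-infrared light then converts. The 473 and 635 nm lines can supply this pair. Below saturation, the rate depends on the product of their intensities, so conversion should concentrate at the shared focus. However, 635 nm is less efficient than longer wavelengths, and strong blue light would broaden the converted volume and bleach the protein. Brightness and confinement on this instrument are therefore expectations until tested.

The conversion should thus be done by scanning the 4 µm circle at mid-soma with low-power 473 nm and strong 635 nm light simultaneously, with 405 nm off. Set the exposure on a few pilot fish, confirming that fine neurite tips are traceable at three hours. Then take a 559 nm stack through each target immediately after conversion, at tracing sensitivity, and keep only fish with a single red cell.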